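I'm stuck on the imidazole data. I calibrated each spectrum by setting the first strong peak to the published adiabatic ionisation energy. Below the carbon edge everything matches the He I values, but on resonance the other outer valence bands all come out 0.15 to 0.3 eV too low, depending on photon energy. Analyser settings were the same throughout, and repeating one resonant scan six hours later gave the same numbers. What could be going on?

Your calibration is almost certainly creating the shift. On resonance, decay through the core-excited state populates different vibrational levels of the ion, so the first strong peak can lie above the adiabatic origin, which may no longer be identifiable. Pinning that peak to the adiabatic value pulls every other band too low, by a reproducible amount that depends on photon energy.

To check, replot everything as photon energy minus raw kinetic energy, with one offset from a scan below the edge.

- If the other bands return to about their He I positions while the first changes shape or moves up, that confirms it. Keep the off-resonance offset, interpolating between scans if needed.
- If everything moves together, including any background water line at 12.62 eV, suspect the photon energy scale and correct each scan on water.
- If your reference peak moves to lower apparent binding energy as fast as the photon energy rises, it is probably carbon 1s emission from second-order light. Exclude it from the calibration.

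If scans need individual corrections and show no water, overlay each isolated band on its counterpart below the edge, since some reshape less than others. Choose the one that changes least across all photon energies, and pin its peak to that same peak's off-resonance binding energy.

If no band is stable and you have no other reference, repeat a few energies with a little argon mixed in and use its 15.760 eV line. Keep the first band's movement as a result, since it reflects nuclear motion in the core-excited state, and expect some real reshaping of the other bands too.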